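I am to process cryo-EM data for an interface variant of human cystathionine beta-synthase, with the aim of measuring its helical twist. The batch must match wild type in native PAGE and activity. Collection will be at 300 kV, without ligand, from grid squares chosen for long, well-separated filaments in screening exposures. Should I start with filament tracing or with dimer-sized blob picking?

An altered interface with reassuring biochemistry makes me pause. Undemanding tests can stay normal while a more demanding assembly fails, and a variant of this enzyme can pass both of these yet freeze as free dimers. Tracing would then miss nearly everything.

For that to catch me, though, I would have to be inferring filaments from the gel and the activity. Am I? No, the squares will be selected on images of the filaments themselves, in the very ice we collect from. No dilution or freezing step lies between that evidence and my data.

Tracing it is. I'll extract overlapping segments, classify them in two dimensions, and refine the twist and rise as usual.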